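An empty zone around a sulfonamide spot, two days after plating a pool of laboratory E. coli mutants, seems to say that none is resistant. That can be wrong. Two days suffices for most antibiotics, but under sulfonamides resistant colonies grow so slowly that the plates need about a week.

Biochemists can be fooled likewise when an enzyme refolds with a helper protein. The helper keeps recapturing the subunits, delaying their assembly, so the first minutes of an activity trace make recoverable enzyme look dead. In each case, a timetable suited to quick responders turns lateness into apparent inability.

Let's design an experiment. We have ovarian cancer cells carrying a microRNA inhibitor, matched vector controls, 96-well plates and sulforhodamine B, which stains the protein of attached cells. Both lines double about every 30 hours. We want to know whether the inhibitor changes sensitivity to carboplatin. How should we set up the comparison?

A stain needs a stopping time, and habit will suggest 72 hours. Our counterpart to the late colony or the unassembled enzyme is probably a fatally damaged cell that has not yet died. It counts as a survivor, so a sensitive population can resemble a resistant one, and we would dismiss the microRNA.

Indeed, overlapping carboplatin curves at 72 hours can conceal more than tenfold resistance at 120, though those figures come from a single line. Precise replicates won't expose this, and success with a second drug won't exclude it. Unlike an enzyme trace, a fixed plate cannot be followed further, so prepare separate plates for both times. Seed 2,500 to 5,000 cells per well, checking that untreated wells grow throughout, and extend the doses downward. Repeat three times independently, normalize each line to its own untreated wells, and report each IC50 ratio with its exposure time.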